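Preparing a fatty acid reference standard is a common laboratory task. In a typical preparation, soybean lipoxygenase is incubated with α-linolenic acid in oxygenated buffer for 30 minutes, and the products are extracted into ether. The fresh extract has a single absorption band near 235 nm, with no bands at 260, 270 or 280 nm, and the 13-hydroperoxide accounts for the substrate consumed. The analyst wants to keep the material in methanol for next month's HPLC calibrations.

Methanol is suitable for this preparation. It causes trouble when an extract contains a long-lived relative of leukotriene A4, such as the 15,16-epoxytriene that apparently survives neutral incubation and ether extraction and then slowly forms two 9-methoxy-16-hydroxy artifacts in equal amounts. That epoxide absorbs as a conjugated triene. Here the fresh spectrum shows only a conjugated diene, and an ordinary hydroperoxide explains the whole yield. Dissolve the material in methanol, store it cold and dark under argon, and check its purity and absorbance at 235 nm before calibrating, as usual.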